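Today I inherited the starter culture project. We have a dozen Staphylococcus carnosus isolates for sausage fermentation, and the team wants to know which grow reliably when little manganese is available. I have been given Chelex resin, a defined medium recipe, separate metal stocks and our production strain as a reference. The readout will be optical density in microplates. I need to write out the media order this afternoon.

My instinct is to leave out only manganese, but even 1 µM iron might make a vulnerable isolate look robust. That masking is known from just one gene in another species, so I'll check for it here. I'll preculture and assay without manganese, iron and zinc, then supply each singly at 1 µM, and all together. Isolates that trail the reference before the plateau and catch up with manganese stay flagged, whatever iron does. To confirm manganese specificity, I'll check that calprotectin reproduces the lag while its variant that cannot bind manganese does not.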